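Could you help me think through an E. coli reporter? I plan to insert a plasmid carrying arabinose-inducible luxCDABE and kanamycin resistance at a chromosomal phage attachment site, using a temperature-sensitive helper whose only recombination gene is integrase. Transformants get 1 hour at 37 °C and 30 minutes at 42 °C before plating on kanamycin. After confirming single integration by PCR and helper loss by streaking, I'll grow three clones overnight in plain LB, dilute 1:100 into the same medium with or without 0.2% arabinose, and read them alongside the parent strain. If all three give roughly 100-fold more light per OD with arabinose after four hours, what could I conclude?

Phage integrase joins the plasmid's attachment site to the chromosomal one, leaving the insert between two hybrid sites. Efficiently reversing that reaction needs both integrase and an excisionase. Your helper never supplied excisionase, and losing it removes the integrase source as well. The insert is then copied and inherited with the chromosome, so it cannot segregate away like a free plasmid.

That is why growth without kanamycin is fine here. An overnight culture and a 1:100 regrowth amount to roughly 15 to 25 generations, far too few for rare cells that lose a largely silent, single-copy insert to take over. Both arms also start from the same overnight culture, so loss could not create the difference between them.

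You could conclude that you have a working chromosomal reporter whose light output per OD rises about 100-fold after four hours with 0.2% arabinose in LB, reproducibly across three clones and without selection. The parent strain gives your background, and comparing it with the uninduced cultures shows how much basal expression there is.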